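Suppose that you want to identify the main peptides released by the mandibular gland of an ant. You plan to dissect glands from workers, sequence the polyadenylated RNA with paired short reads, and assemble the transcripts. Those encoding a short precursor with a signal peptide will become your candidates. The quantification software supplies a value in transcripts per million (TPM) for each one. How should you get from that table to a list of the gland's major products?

An RNA-seq library samples fragments from both coding and untranslated sequence, and TPM pools them over the whole transcript. Some short peptide genes have far deeper coverage in a long 3′ untranslated region (UTR) than in the coding sequence (CDS). They can rank near the top while their peptides are scarce or undetected. This is established for two related venom peptide genes in *Tetramorium bicarinatum*. It is unusual even in that ant, and its frequency elsewhere is unknown.

The most valuable step is therefore to look at where the reads fall. Open the alignments of every leading candidate and verify its gene boundaries. Calculate the mean depth of each region as aligned bases divided by region length, and then take the ratio:

Skew = mean 3′ UTR depth / mean CDS depth.

Calculate the same ratio for well-expressed transcripts of similar total and UTR length in the same library. If the candidate's coverage is even, keep TPM, however long the UTR. If the controls share its skew, address library bias first. If it is much more skewed than they are, rule out mapping errors, such as reads belonging to a related gene.

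When a gene-specific excess remains, rank all candidates by mean CDS depth and report that order beside the TPM order. The likely explanation for the mismatch is that TPM overstates the coding RNA, but the ratio cannot distinguish scarce coding RNA from abundant RNA that was poorly captured. The new ranking removes the UTR's contribution, yet it may predict peptide abundance no better and could demote a good candidate.

Settle disagreements by mass spectrometry of the secretion. Untargeted runs can miss peptides, so use a calibrated, targeted assay before discarding an important one. Call a candidate lifted by UTR reads a major product only after measuring its peptide.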